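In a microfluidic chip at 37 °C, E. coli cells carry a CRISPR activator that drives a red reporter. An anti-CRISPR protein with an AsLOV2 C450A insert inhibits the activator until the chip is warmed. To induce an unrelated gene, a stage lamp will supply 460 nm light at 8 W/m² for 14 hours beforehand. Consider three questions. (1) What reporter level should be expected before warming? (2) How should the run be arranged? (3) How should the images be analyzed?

**Answer 1.** Work out the whole light exposure before drawing any conclusion from the genotype. Dose is irradiance multiplied by time, so 8 W/m² × 50,400 s gives about 400 kJ/m². Continuous blue light totaling around 350 kJ/m² can switch C450A hybrids, so predict the lit state. Assuming that the missing cysteine makes the protein blind overlooks a likely second route, in which the flavin is photoreduced without forming an adduct.

Next, follow the circuit. The hybrid is an inhibitor, so switching it off frees the activator. The reporter will probably be high before warming, which could be mistaken for a leaky inhibitor. This prediction is provisional, because the light response is not established for this architecture.

**Answer 2.** Measure the heat response without the blue lamp, in chips shielded from stray light. Run one chip dark at 37 °C, one dark at 41 °C and a third illuminated at 37 °C. Measure temperature at the channels, since a few degrees of lamp heating could also release the activator.

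In each condition, include the inhibitor without an insert to expose nonspecific effects. Add cells without the inhibitor to mark full output, and cells without the activator to mark background. Because the light threshold is unknown, also try several durations up to 14 hours. A moment of room light just before imaging should have little effect.

**Answer 3.** Use fluorescence per cell, the imaging counterpart of fluorescence divided by culture density. Fold repression is normally the dark 37 °C value divided by the treated value. Output rises here, so invert that ratio and report fold induction. Light switching is supported if illuminated hybrid cells approach the inhibitor-free level at a verified 37 °C while the insert-free inhibitor keeps output low. In that case, the lamp and the heater cannot serve as independent inputs on this schedule.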